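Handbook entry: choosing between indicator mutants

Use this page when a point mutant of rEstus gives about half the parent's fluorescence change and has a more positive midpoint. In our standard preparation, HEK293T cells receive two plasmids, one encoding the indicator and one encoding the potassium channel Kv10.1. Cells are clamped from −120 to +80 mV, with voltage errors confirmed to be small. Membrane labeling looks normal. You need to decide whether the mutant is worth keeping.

Such curves arise when a mutation changes how the sensor responds to voltage. Coexpressed Kir2.1 can produce the same pattern by altering the indicator, even without conducting. These cells carry Kv10.1, which does not interfere, so the ordinary comparison holds.

1. Normalize each cell to −120 mV, because expression affects brightness.
2. Fit Boltzmann curves to several cells per construct, to separate amplitude from midpoint.
3. Attribute reproducible differences to the mutation, because the conditions otherwise match.
4. Keep whichever sensor responds more over your working voltages, since that determines the usable signal.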